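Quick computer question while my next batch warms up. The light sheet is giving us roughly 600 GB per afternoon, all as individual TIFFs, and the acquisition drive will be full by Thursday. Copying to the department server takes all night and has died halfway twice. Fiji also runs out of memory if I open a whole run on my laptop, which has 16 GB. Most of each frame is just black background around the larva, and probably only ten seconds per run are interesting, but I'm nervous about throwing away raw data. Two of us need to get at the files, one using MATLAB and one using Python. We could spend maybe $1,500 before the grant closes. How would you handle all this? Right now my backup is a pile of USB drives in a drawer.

I'd spend the money on a four-bay NAS and store each run as losslessly compressed HDF5, which both MATLAB and Python can read in pieces. Three 16 TB drives in RAID 5 give about 32 TB usable for roughly your budget, though check current prices. That holds about fifty afternoons before compression. Ask IT about connecting it before ordering.

To get past Thursday, buy one large external drive now, using smaller NAS disks if necessary. Copy with robocopy on Windows or rsync elsewhere, since both can be rerun without starting over. Clear acquisition files only once you have two copies verified by checksum. Your server transfers are probably slow because of the many small files: 600 GB should take around two hours over wired gigabit. Time one large file to check. If that also crawls, ask IT about the link, and disable computer sleep either way.

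Then run a conversion script after each session, making one file per run, chunked by frame or volume, with the acquisition metadata included. Use gzip at a low level with shuffle, which MATLAB reads without plugins. Expect perhaps two- to threefold compression, because black background still contains noise. Once the script confirms that the pixels read back identically, you can delete the TIFFs without losing raw data. Check whether your acquisition software can write HDF5 or BigTIFF directly, too.

For daily analysis, save a cropped copy of the interesting ten seconds plus some baseline, keeping a patch of background for subtraction. Your laptop can browse existing runs today through Fiji's Import Image Sequence with the virtual stack option ticked. A small projection movie per run makes finding events quicker.

RAID isn't a backup, so sync the compressed files nightly to the department server, or to university archive storage if your quota is too small. Label the USB drives and keep them as an extra copy.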